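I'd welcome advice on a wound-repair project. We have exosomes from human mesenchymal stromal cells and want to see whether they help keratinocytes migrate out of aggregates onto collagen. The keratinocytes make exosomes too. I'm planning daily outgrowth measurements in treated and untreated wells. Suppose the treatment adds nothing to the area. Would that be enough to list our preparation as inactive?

Not yet. In diffuse midline glioma spheroids, sibling exosomes leave untreated migration apparently unchanged but partly reverse slowing by GW4869, an exosome-release inhibitor. Whether your keratinocytes respond similarly to unrelated donors needs checking.

Choose a non-toxic dose that reduces their vesicle output. On one plate, cross vehicle or continuous GW4869 with exosomes or a mock isolate of unused medium. Scale outgrowth to initial area and compare the exosome gains. A distinctly bigger gain with GW4869 means the preparation helps inhibited cells. Add those wells, and classify it from both comparisons.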